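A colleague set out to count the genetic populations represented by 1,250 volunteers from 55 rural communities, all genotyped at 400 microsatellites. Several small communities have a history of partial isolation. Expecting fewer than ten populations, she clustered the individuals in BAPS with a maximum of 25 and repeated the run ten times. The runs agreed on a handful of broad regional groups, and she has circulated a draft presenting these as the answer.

The count is not yet supported. Her maximum also governs how finely BAPS divides people at the outset. In a sample this large, every replicate may lose the same small, weakly distinct communities.

The most useful addition is to cluster the communities as groups, about ten times at K = 30, keeping the people, loci and model unchanged. The best result is itself a valid partition of individuals. If its log marginal likelihood exceeds hers, her search has certainly missed a better answer.

She should then repeat the individual analysis with much larger maxima, such as 100, 300, 500 and 800, until it at least ties the community score and gains nothing further. Stalling below that score does not count. Experience with these values is narrow, so she should plot her own scores against the maximum. Starting from the community partition is also worthwhile if available.

The revision should present the top-scoring partition, membership agreement between routes, all maxima and both scores, after checking that new clusters are not merely families.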